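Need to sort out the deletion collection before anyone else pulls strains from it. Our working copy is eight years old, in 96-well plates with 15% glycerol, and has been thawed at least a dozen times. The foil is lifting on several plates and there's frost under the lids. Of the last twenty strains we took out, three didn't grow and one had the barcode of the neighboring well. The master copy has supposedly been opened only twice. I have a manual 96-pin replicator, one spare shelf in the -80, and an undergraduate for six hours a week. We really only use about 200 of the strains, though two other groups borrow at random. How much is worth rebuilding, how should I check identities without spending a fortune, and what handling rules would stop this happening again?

Rebuild only your 200 strains, from the master, and retire the working copy. Four failures in twenty is too many to trust, and replacing everything would mostly preserve strains nobody uses. Allow your undergraduate six to eight weeks.

1. Stop withdrawals today and ask the other groups which strains they need. Anything recently borrowed should be checked.
2. Test about twenty master strains, including the four failures. If those are wrong there too, buy them individually or remake them.
3. Sort your list by plate so each master comes out once. Keep it on dry ice, wipe off frost before peeling the foil, scrape the frozen wells with sterile tips, and reseal. Streak on YPD with 200 µg/ml G418, allowing slow growers four or five days.
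4. Check a typical colony of each by PCR, using a gene-specific upstream primer and a common kanMX primer. Alternatively, amplify and Sanger sequence the uptag with universal primers, which also identifies any intruder. Either costs several dollars per strain, so if money is short, check each at first use. G418 resistance cannot distinguish neighbors. For key strains, also confirm that the ORF is absent.
5. Freeze each in two cryovials with 15% glycerol, ideally in separate freezers. A set fills three boxes. Make arrayed plates only if you screen, leaving a different pattern of blank wells in each to reveal contamination and rotation.
6. Pin routinely from agar copies kept at 4°C and replaced from frozen stock every month or two. Clean the pins with 10% bleach, sterile water, ethanol and flame, then let them cool.
7. Put one person in charge, log withdrawals, and give borrowers streaks on request. Use fresh foil rated for -80°C after every opening, applied with a roller. If a plate thaws, spin it before peeling, because droplets on the seal spread between wells.

Keep the old copy until the new set is verified, then discard it.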